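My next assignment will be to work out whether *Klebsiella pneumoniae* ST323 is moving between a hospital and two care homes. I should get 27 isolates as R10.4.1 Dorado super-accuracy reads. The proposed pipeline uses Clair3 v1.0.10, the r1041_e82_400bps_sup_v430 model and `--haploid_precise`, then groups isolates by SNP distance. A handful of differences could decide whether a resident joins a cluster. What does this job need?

Above all, I need evidence before I read silence in a VCF as the reference base. On ST323 reads like these, Clair3 gives some well-supported SNPs a heterozygous genotype, and the option throws them away. Looser filters won't bring them back.

I'll stay with mapping at around 100×. For a few isolates, I'll add BCFtools and a Clair3 run with the option off. Any site that passes BCFtools but comes out heterozygous in Clair3 gets a look at depth, mapping quality and forward and reverse base counts.

If SNPs are vanishing, my first attempt at a remedy will be to combine both callers' sites across all 27 isolates and recount each one everywhere. I need both lists, because a SNP lost from all its carriers never reaches Clair3's. I'll reinstate alleles that dominate both strands with ordinary depth and unique mapping, and write N for doubtful ones.

Neither mapping nor assembly is best every time. I'll book Illumina validation for a subset and compare polished assemblies before assigning any resident near the cutoff.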